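To learn where a person's antibodies attack HIV, researchers use one subunit of the viral envelope as bait and see whether it removes the plasma's neutralising activity. Antibodies against one sugar site often stay behind, and get credited to other targets. They possibly prefer the assembled envelope, or the bait may bear different sugars.

The difficulty reaches beyond antibodies. A detached component may contain the recognised surface yet lack the support that makes binding work, so failing to bind it is weak evidence about the whole.

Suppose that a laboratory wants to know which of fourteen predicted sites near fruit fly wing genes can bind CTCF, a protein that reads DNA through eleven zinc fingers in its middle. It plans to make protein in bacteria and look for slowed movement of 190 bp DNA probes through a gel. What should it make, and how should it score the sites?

Making only the fingers is tempting, but they are a detached component, like the envelope subunit, and real sites could be overlooked as the antibodies are. With fly CTCF this does happen. Other parts of the protein may help it grip, or the fragment may fold imperfectly.

The laboratory should make full-length CTCF joined to the purification tag GST, which E. coli can supply in working form. It should start with 0.2 µg per reaction, with the tag alone, unrelated DNA and a known site as controls. Failure with the fingers is inconclusive. A candidate is negative only if it remains unshifted over a range of full-length protein amounts that shifts the known site.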